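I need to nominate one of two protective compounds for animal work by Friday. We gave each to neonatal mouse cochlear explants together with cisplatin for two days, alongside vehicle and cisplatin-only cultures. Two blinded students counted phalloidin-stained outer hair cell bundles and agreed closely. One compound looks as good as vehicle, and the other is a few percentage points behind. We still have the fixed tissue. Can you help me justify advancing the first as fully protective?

Hold the nomination until you know that those bundles have cells beneath them. Cisplatin can decapitate hair cells, and the leftover bundles can add a few points to apparent survival. That is enough to change your ranking or make partial protection look complete. Your students would agree even if both were counting remnants.

1. Stain the stored tissue from all four arms for myosin VIIa.
2. Image matched lengths through the full depth of the hair cells, keeping cochlear regions separate.
3. In single optical sections, score bundles with bodies, bundles alone and bodies alone. Only the first class counts as intact. List bodies alone as possibly living, damaged cells.
4. For each arm, calculate 100 × mean intact count / mean vehicle intact count, with a confidence interval.

Rank the compounds on those values. A flat deduction cannot replace the recount, because the compounds may leave different shares of remnants. If they remain indistinguishable, decide on tolerability or ease of delivery. Claim full structural protection only if the interval excludes a meaningful loss, and leave function and lasting survival for the animal work to test.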